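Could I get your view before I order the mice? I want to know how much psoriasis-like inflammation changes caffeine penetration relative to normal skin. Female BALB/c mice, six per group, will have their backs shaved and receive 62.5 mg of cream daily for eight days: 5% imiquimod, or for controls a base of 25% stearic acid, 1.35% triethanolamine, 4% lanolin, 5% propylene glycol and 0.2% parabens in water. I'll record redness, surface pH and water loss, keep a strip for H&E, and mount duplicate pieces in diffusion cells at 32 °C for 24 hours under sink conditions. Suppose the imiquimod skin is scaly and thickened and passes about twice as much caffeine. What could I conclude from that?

Caffeine is fairly hydrophilic, so its passage is limited mainly by the stratum corneum, and faulty cornification can let more through even when the epidermis is thicker. Your comparison needs the control barrier to stay essentially normal, so I'm wondering about eight days of that base. It's an ordinary vanishing cream, though. The triethanolamine is tied up as stearate soap, lanolin is an emollient, and 5% propylene glycol is a low dose for enhancing penetration. I'd expect a little hydration, which is unlikely to rival a twofold effect, and mild irritation would shrink your difference. Real damage would also show as redness, rising water loss or abnormal H&E, all of which you're recording. Meanwhile, the base usefully matches the shaving and daily rubbing.

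So I'd order the mice as planned. Average the duplicates to give six values per group and report the ratio with its confidence interval. You could conclude that this psoriasis-like model weakens the barrier and roughly doubles caffeine penetration over 24 hours relative to essentially normal mouse skin.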